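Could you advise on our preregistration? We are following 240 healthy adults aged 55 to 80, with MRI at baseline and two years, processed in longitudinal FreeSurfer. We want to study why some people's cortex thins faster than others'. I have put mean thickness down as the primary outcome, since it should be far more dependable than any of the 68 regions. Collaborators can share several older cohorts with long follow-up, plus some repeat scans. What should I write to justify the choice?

I would claim only that mean thickness should match or slightly beat a typical region. Averaging strips out true variation in thinning rates at roughly the rate it strips out error, so their ratio changes little. Here is how to get your own figures, using longitudinal processing throughout.

First, take comparable participants with four or more scans spanning over four years. Adjust for nonlinear age trends, sex and scanner, and fit individual slopes in percent per year. Call their variance S.

Next, take rescans separated by days or weeks, because same-session repeats can hide error. Halve the variance of their percentage differences to get E.

Then compute S/(S + E/T) for the mean and each region. T is the sum of squared deviations of scan times from their average, which is 2 for you. Repeat with different source cohorts, since the ordering often changes between datasets.

Expect poor reliability at two years, probably below a quarter. If you can, move the second visit to year four or six. That will help far more than your choice of outcome.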